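A hasty reader, seeing the iron-regulated gene hutA rise in Vibrio lacking efflux pumps, would diagnose iron starvation. Actually, the mutation triggers an envelope stress response that also drives hutA, and other iron-regulated genes don't budge. A mutation can thus move an indicator without the change it supposedly indicates.

**Exercise**

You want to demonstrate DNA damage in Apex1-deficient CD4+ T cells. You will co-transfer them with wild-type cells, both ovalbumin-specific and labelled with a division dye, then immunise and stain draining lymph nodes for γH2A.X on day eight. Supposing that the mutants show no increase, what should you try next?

**Solution**

The marker depends on cell activities that the mutation also touches, and such markers can part company with their targets. Like hutA, γH2A.X has more than one input, though here the error runs downward. Mutants probably make fewer incisions and fewer replication forks, both sources of signal. Trying a brighter antibody would leave that untouched, and you might abandon a real phenotype.

Vigorously dividing wild-type cells are strongly positive, and Apex1 loss can reduce staining even as abasic sites and apoptosis build up. Since laboratories differ on this, test it. Interpret γH2A.X as replication and repair signalling, with wild type predicted higher, and compare within matched division gates. Then repeat the transfer, sort both genotypes on days four to five, and measure abasic sites with an aldehyde-reactive probe. Add cleaved caspase-3 staining. Weak γH2A.X with excess lesions and death would indicate failed repair.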